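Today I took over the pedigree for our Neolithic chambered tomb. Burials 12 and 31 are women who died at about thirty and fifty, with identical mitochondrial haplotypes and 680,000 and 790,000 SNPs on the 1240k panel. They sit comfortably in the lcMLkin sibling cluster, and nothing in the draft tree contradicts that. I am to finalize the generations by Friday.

A tidy draft isn't enough for me to sign off. Even with this many SNPs, lcMLkin can overstate the unshared fraction, k0, and put a mother and daughter among the sisters. Its frequency and cause aren't established, so I'll test all our first-degree pairs now.

I'll impute each woman separately with GLIMPSE, run ancIBD, and plot the count of segments above 12 cM against their total length for all eligible pairs. A few huge segments spanning nearly all the autosomes would mean mother and daughter. More pieces totaling about three quarters would mean sisters.

Next I'll plot pseudo-haploid mismatch rates along each chromosome, starting at 1 Mb and widening until the standard error is well under a quarter of the tomb's unrelated average, b. Sisters should move between long blocks at b, 0.75b and 0.5b, whereas mother and daughter should hold at 0.75b.

If both tests agree, they outrank k0. If not, I'll mark the type unresolved. Should it be mother and daughter, I can't assume the fifty-year-old is the mother. I'd look for the father's kin, who should be related only to the daughter, and otherwise leave the direction open.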